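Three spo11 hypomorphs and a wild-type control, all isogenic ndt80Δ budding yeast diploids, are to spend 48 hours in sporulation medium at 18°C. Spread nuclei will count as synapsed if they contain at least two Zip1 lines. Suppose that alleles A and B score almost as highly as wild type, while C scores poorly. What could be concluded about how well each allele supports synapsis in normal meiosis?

Model answer. A Zip1 aggregate, or polycomplex, can pass for a stretch of synapsis, but requiring two lines already guards against that.

The real weakness is that performance is judged only after a greatly lengthened wait. A system that keeps working during such a wait can make up its initial shortfall. For example, a tight aortic clip in a pregnant rat almost stops downstream flow at first, yet tissue flow days later suggests a milder restriction, probably because the circulation compensates.

Here the shortfall is in DNA breaks, and the wait is the prophase arrest, during which weak Spo11 probably goes on cutting. A and B could therefore be badly defective and still look healthy. The result would show only that they can synapse given extra time.

Nor would it establish that C is normally the worst. Prolonged ndt80 arrest takes some severe alleles from rare, partial synapsis to synaptonemal complex in almost all nuclei, while others gain little. Equal treatment cannot cancel this, and wild type changes too little to reveal it. To rank the alleles, rebuild them with NDT80 intact, keep them at 18°C, and harvest each at the prophase peak found in a pilot. Score Zip1 in at least 100 Red1-positive nuclei, and confirm the order at neighbouring times.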